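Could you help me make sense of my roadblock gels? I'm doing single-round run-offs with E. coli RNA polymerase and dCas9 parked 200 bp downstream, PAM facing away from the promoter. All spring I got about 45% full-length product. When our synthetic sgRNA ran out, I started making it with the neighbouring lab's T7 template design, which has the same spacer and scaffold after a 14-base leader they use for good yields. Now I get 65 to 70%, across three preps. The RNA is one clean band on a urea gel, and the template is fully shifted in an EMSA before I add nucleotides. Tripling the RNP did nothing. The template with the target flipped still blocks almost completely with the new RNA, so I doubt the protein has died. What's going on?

My best bet is the 14-base leader. It sits at the PAM-distal end of the guide, which is the end polymerase meets first in your orientation. Polymerase rezips the DNA and peels the guide off from there, and an unpaired 5' tail lets it through more often, probably by helping the peeling start. Binding depends mainly on the PAM and seed, so you would still get a full shift, no benefit from extra RNP and a strong block on the flipped template.

The size of the effect needs measuring for your leader. Fold the whole guide in RNAfold in case the leader also disrupts the spacer or scaffold, but a clean prediction won't clear it. Less likely is some other difference from the synthetic RNA, such as its end modifications or your 5' triphosphate. Misfolding ranks low given your controls.

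The fix is to start the T7 transcript directly at the spacer, adding a single G only if needed. If yield suffers, transcribe for longer, or put a hammerhead ribozyme in front and gel-purify the cleaved guide. Heat each RNA to 90 °C for two minutes, cool it, and load dCas9 in buffer containing magnesium.

Then compare the current guide, the leaderless one and one with a 14-base leader designed not to pair, in both orientations. Keep chase time and any GreB constant, since GreB also raises read-through. If only the leaderless one returns to about 45%, it was the overhang, as I expect. If both new guides do, it was that leader's sequence or folding. If neither does, run fresh synthetic guide alongside to see whether the assay has drifted. For a quicker hint, anneal a DNA oligo complementary to the leader before loading, though only a rescue would be informative.

Keep these results separate from the spring data, and save the leader preps, which may be a handy way to tune read-through from one side. For a stronger block, try a 5' inverted repeat of five to seven bases that can pair with the displaced DNA strand and bridge the bubble.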